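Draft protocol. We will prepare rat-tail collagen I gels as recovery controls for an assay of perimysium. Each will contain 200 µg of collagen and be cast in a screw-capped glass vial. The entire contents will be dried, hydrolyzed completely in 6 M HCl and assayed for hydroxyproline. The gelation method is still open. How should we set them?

Comments. A reassembled material is standing in for tissue, and assembly conditions determine its structure. Plain collagen gives fine fibers. Perimysium-like bundles call for 8 kDa PEG at 100% volume occupancy, with larger PEG and 4 °C gelation both falling short.

That difference matters only if structure can reach the readout. Complete hydrolysis reduces thick and thin fibers to the same amino acids, and even unassembled collagen stays in the vial. Ordinary gelation will do.

1. Neutralize the collagen on ice.
2. Dispense 200 µg per vial.
3. Set for one hour at 37 °C.
4. Dry, hydrolyze and assay alongside the tissue.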